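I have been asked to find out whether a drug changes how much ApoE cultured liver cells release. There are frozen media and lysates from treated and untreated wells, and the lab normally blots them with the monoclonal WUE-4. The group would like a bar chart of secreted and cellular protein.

I cannot equate intensity with amount yet. WUE-4 under-detects sialylated ApoE even after SDS-PAGE, and sialylation can be higher in medium and rise with treatment. A fainter band could therefore contain just as much protein.

I will halve every sample before adding SDS, incubate one half with neuraminidase and the other with buffer for an hour at 37°C, and blot them side by side. Once the upper bands have collapsed and extra enzyme adds no signal, I will chart the digested values. Each digested-to-mock ratio will show how much I would have missed.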